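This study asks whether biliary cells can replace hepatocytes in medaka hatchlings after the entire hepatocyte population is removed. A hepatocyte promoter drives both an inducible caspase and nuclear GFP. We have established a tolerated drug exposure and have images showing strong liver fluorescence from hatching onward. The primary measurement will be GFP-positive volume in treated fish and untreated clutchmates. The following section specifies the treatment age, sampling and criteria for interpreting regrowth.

We will schedule ablation after developmental hepatocyte proliferation declines. To find that age, we will give untreated fish 48-hour EdU pulses at successive ages, then run pilot ablations on either side of the decline. Fluorescence alone is an inadequate guide, because a growing liver may contain immature cells that activate the transgene after treatment. Their expansion could conceal any biliary contribution.

Initial sampling will be on days 0, 2, 4, 6 and 8 after drug removal, each preceded by two days of EdU. The remaining fraction will equal treated volume divided by same-age control volume. Days 2–4 will determine completeness, since debris inflates earlier values and regrowth obscures later ones.

Acceptance will require virtually no GFP-positive nuclei, reduced hepatocyte transcripts by qPCR, and almost no GFP/EdU double labeling through day 4. Frequent double labeling will prompt a later start at the same dose.

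This timing rule comes from zebrafish pancreas, so the pilots must establish whether it applies here. Assigning a biliary origin will also require permanent lineage tracing.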